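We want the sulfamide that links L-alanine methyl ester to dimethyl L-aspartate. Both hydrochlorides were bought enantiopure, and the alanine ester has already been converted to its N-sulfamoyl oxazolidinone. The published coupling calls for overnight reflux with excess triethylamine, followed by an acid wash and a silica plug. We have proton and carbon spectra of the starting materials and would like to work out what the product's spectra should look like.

The spectra will record what happened to each stereocentre in the flask. Each α-carbon bears a hydrogen next to an ester. Hot base can remove it, leaving a planar enolate that takes a proton back on either face.

Let p be the fraction of alanine centres that end up inverted, and q the fraction of aspartate centres. If they invert independently, L,L makes up (1−p)(1−q) of the product and D,D makes up pq. These mirror images share one spectrum. Molecules inverted at just one centre give another, and their fraction is

f = p(1−q) + q(1−p).

With p = q = 0.1, f is 18%, and complete racemization gives 50%. Even a faithfully followed procedure may therefore give paired α, β and carbonyl carbon signals of similar height. Both diastereomers have the same mass and will probably pass through the workup together.

To keep p and q small, separate the heat from the base:

1. Heat the alanine ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride between 60 °C and reflux for 24 hours. Use no base, and trap the acidic gases.
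2. Evaporate, stir with ether for an hour, filter and concentrate.
3. Dissolve this sulfamoyl chloride at about 0.14 M in dichloromethane with 1.1 equivalents of the aspartate salt. Cool in ice, then add 1.3 equivalents of triethylamine. If conversion stalls, add more cold, toward the 2.1 that neutralizes all the acid.
4. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and chromatograph.

The evidence for scrambling is limited to one laboratory's aspartate and glutamate derivatives, and the mechanism is untested. Measure f from resolved methoxy signals before and after purification, confirming the separation by spiking with product made from D-alanine ester. Detecting D,D requires chiral HPLC.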